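A gene editor would naturally assume that a permanent, harmless edit keeps its share of a culture. Yet after delivery with the polymer polyethylenimine, that share can shrink. The edited cells probably absorbed the most toxic polymer and are outgrown. Given time, a population comes to reflect its least burdened members.

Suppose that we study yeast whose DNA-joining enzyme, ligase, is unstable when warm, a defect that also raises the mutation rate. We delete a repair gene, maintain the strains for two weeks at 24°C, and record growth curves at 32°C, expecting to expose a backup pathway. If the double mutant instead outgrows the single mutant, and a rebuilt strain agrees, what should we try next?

Here again, many generations separate a costly change from its assessment, so rare cells that avoid the cost can multiply. Faulty ligase is the burden, and unlike a single dose of polymer it persists, possibly even at 24°C. Such strains can recover their ligase, probably through additional mutations called suppressors. Growth then looks too good, and a useful repair pathway may be labelled harmful. Rebuilding simply repeats the selection.

The next experiment is to measure the mutant protein. Warm both tested isolates, the single mutant and normal yeast to 35°C for three hours, and compare their ligase by antibody blot with a loading control. If the doubles retain more than the single mutant, they cannot show how cells cope with that shortage, and the pathway claim must wait. Before blaming a suppressor, backcross, restore the deleted gene and sequence the ligase allele, because the deletion itself might raise protein levels.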